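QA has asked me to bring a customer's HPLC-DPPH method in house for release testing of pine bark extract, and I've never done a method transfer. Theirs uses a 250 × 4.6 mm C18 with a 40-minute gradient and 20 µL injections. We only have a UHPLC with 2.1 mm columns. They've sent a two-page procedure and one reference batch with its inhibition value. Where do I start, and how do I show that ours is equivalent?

Start by asking the customer exactly how the inhibition value is produced. I'd expect extract and DPPH to be mixed before injection, with inhibition calculated from the loss of DPPH peak area. Get their concentrations, incubation time and temperature, calculation, column details, dwell volume, chromatograms and precision data. If DPPH is added after the column, you will need a second pump and reaction coil, and outsourcing may be easier.

Keep the reaction identical and scale only the chromatography. Assuming they use 5 µm particles at 1 mL/min, choose a 100 × 2.1 mm, 1.7 to 1.8 µm column with the same bonded phase. Inject 1.7 µL and run a 16-minute gradient at 0.21 mL/min, multiplying every segment time by 0.4. Correct for the dwell volume difference and re-equilibrate for ten column volumes.

Water-rich gradients can consume injected DPPH, and a different loss on your system would shift the inhibition value. Inject DPPH alone at 0.5 to 3 mM and at their concentration, and plot the area ratio of radical (517 nm) to reduced form (330 nm). Their concentration should lie where the ratio has levelled off, without detector saturation. If it falls short, agree a less aqueous start or proportionally more DPPH and extract in both labs.

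Next try a solvent blank, DPPH control, extract alone, Trolox curve and the reference batch. Use fresh reagent and amber vials, and stagger preparation so that every vial has the same reaction time at injection. Pine bark procyanidins keep reacting in the autosampler, so your shorter run could itself change the result.

Then agree a protocol with QA and the customer before collecting formal data. USP chapters 1224 and 621 cover transfer and chromatographic adjustments, but expect partial revalidation of specificity, linearity and precision. Request at least three batches, ideally including one near the specification limit, and have both labs test six preparations of each, split across two days and analysts.

Reasonable starting criteria are control injection RSD within 2%, intermediate precision within 5%, and a 90% confidence interval for the difference between labs lying within ±5% relative, tightened if the specification is narrow.

If only one batch exists, have both labs test it afresh at three concentrations spanning roughly 30 to 70% inhibition. Should results disagree, compare Trolox values: agreement there points to extract preparation or reaction timing.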